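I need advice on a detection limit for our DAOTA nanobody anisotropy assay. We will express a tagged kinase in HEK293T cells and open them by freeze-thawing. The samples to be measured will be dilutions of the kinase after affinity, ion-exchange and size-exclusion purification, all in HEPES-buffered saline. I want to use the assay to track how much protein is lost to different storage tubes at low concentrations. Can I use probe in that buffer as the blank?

Background anisotropy depends on what surrounds the probe in the well, so the blank has to match the sample. Yours is purified protein in buffer, which makes probe in that buffer the right blank.

Extra preparation matters when DAOTA nanobodies are read directly in crude HEK293T freeze-thaw lysate. There, background remains high after a spin, and a warm nuclease incubation lowers it. Your kinase comes from those cells, but the lysate will be gone by the time you measure it. Purified target in buffer gives specific signals without nuclease.

Proceed with an ordinary calibration. Hold the probe concentration and temperature constant, prepare a fresh kinase dilution series in low-binding tubes, and let binding reach equilibrium. Include at least ten probe-only wells, along with an irrelevant DAOTA nanobody at the highest kinase concentration as a routine specificity control.

Take the blank mean plus three standard deviations and convert that anisotropy to a concentration using the curve. Use this as your detection limit, and run the tube comparison at concentrations comfortably above it.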